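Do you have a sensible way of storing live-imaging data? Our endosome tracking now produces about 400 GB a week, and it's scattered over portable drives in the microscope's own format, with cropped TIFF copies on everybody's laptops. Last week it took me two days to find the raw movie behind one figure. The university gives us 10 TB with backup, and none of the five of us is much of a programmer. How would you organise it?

I'd make the university server the single home for raw data, kept in the microscope's own format, which preserves the metadata and opens in Fiji through Bio-Formats. At 400 GB a week, though, 10 TB lasts only six months, so ask IT now about archive storage for roughly 20 TB a year. Failing that, buy an expandable network storage box, with a second copy in another building.

Give each session an ID, such as 2025-03-14_AB_01, and a folder containing raw and analysis subfolders. Copy the data there before leaving the microscope and make the raw files read-only. Add one row to a shared spreadsheet with the ID, cells, construct, treatment and storage location. Have one person archive finished sessions monthly.

Every crop should keep its source filename, with a suffix, so laptop copies become traceable and disposable. Save the Fiji ROI too, and keep a list beside each figure naming the raw file behind every panel. That turns your two-day search into a minute's work. OMERO is a good alternative if the university hosts it, but I wouldn't maintain it yourselves.

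Start with this week's data, then work through the old drives, taking published and current figures first. Wipe nothing until its copy is verified, which FreeFileSync can do by comparing file contents.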